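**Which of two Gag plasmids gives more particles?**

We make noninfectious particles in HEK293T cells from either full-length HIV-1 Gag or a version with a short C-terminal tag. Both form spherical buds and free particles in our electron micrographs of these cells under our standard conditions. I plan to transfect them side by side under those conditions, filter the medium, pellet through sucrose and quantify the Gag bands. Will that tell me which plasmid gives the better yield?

**Best answer**

Yes, pelleting is the right assay for this.

A pellet band misleads when it is used as evidence that an unexamined mutant assembles properly. HIV-1 Gag lacking the capsid N-terminal domain, for example, gives a band when expressed alone in HEK293T cells, although the cells show dense membrane patches and no recognizable particles. You have already seen both of your constructs make normal particles in the same cells under the same conditions. Their assembly has been checked, so you only need to measure how much is released.

1. Seed equal numbers of cells and transfect equal amounts of each plasmid. Include an empty-vector dish to identify background bands, and set up several independent transfections.
2. Collect equal volumes of medium at your usual harvest time. Keep a lysate from each dish.
3. Clear the cell debris with a low-speed spin, and pass every sample through the same type of filter.
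4. Pellet the samples through identical sucrose cushions in the same run. Drain the tubes carefully and resuspend each pellet in the same volume.
5. Load equal fractions on one gel, with a dilution series of one sample to confirm that the signals are within the linear range. If you blot, use an antibody against a part of Gag that both constructs share.
6. Subtract the background and divide the tagged signal by the untagged signal for each transfection. Report the average ratio and its spread.

Take the most care over equal handling and unsaturated bands, since uneven recovery or an overexposed blot will distort the ratio. The lysates are useful if you also want to know whether a lower yield goes with lower expression.

You need no further microscopy for this comparison. Run the pellets and choose the plasmid that consistently gives more Gag per dish.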